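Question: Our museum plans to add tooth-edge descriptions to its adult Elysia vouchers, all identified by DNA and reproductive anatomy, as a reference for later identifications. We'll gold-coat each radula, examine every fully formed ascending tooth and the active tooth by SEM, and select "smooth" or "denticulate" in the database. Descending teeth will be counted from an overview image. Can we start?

Best answer: Misidentified vouchers are the familiar hazard in a reference collection, but yours have two independent lines of support. Look instead at how the parts are chosen: only the younger portion of a series gets inspected, and the record allows just one answer. Thoroughness within one age group says little about variation outside it, and an either-or field erases any variation that does turn up.

A voucher could thus be filed as smooth with denticles sitting in the limb you merely counted, leading later users to reject a correct match. Elysia radulae can be mixed, and old descending teeth sometimes bear denticles that are missing from the active tooth. This is known from very little material and has no established cause. Whether the ascending limb alone gives a dependable score is also unsettled.

Make two changes before starting. Extend the close-ups through the whole descending limb, mounting side-on and tilting to verify smooth edges. Then give each tooth its own database entry, with limb, position, damage and a score of denticulate, smooth or unscorable. Summarise a voucher as smooth only when both limbs lack denticles, with coverage and resolution attached. For mixed vouchers, store an image of each state and note that this character cannot identify the species by itself.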